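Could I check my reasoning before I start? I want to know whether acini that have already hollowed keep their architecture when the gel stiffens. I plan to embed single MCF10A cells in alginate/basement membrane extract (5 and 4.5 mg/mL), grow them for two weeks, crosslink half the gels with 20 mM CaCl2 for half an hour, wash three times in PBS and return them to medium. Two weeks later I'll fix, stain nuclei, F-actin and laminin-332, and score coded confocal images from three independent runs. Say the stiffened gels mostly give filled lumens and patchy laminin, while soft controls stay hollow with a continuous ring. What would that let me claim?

The first alternative I'd consider is that calcium itself changes the acini, since it affects junctions and signalling. However, your cells already grow in roughly 1 mM calcium, the alginate binds part of the pulse, and the free excess washes out. Half an hour of exposure would have to reorganize most acini for two weeks, which is much less plausible than a response to the persistently crosslinked gel. Pulsing acini in alginate-free extract would check this cheaply.

PBS can precipitate calcium and weaken alginate crosslinks. Brief washes are unlikely to undo the stiffening, and softening would tend to hide your effect. Still, I'd use HEPES-buffered saline and measure the modulus after crosslinking and at the endpoint.

Filled lumens could also reflect unfinished clearing. MCF10A acini are usually substantially hollow by two weeks, so this is unlikely to explain a mostly filled population, but fix a few gels on crosslinking day to document it.

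With that starting state and the stiffening confirmed, you could claim that established MCF10A acini remain sensitive to their matrix: stiffening it by calcium crosslinking leads to luminal filling and disrupted laminin-332 organization. That would not establish invasion or malignancy, or tell you whether filling comes from proliferation, survival or cell rearrangement.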